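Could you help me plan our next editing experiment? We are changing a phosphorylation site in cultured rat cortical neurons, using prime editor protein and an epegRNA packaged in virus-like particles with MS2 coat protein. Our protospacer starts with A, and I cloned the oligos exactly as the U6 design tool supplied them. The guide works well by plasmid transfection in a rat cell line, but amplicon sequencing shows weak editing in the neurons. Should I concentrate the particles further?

Count the bases in your cloned spacer first. The tool probably put a G ahead of your A, giving 21 nucleotides. Continuous expression from a plasmid can hide the cost of that addition. Particles provide a small, transient supply in which the epegRNA tends to run short, and the overhang probably reduces loading and may slow nicking. The loss can be about three- to fivefold, and concentrating the preparation would leave its cause in place.

1. If the extra G is there, reclone with just the 20 bases directly upstream of the PAM, starting with your A. Also build G followed by positions 2–20. This is the change to prioritize.
2. Sequence across each promoter junction to make sure the backbone or cloning overhang has not supplied another G.
3. Keep everything else identical between guides. Use a single MS2 hairpin in scaffold stem-loop 2, as more can lower editing. Include silent substitutions near the edit, where codons allow, to help it escape mismatch repair.
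4. Produce and concentrate both new versions and the 21-nucleotide version side by side. Measure particle numbers by capsid ELISA.
5. Treat replicate neuron wells with a matched dose series, and collect DNA after about three days.
6. Divide correctly edited, indel-free reads by all aligned reads. Choose the guide using doses at which editing is still rising, since a plateau conceals differences.
7. If all remain weak, transfect recipient cells with guide plasmid alone or editor plasmid alone a day before adding particles. Rescue by guide alone points to guide shortage. Examine loading by RT-qPCR with primers spanning the spacer and 3′ extension, normalized to particle number.

Support for shortening the spacer comes from only a few targets in cultured cells. I cannot promise a gain at yours or predict which short version will lead, which is why all three belong in the experiment.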